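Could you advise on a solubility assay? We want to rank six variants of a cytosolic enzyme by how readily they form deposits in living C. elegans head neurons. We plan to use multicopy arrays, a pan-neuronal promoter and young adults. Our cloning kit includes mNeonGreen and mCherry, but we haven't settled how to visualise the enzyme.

Whatever you attach becomes part of the molecule being judged, and can add or obstruct interactions. In frog eggs, for instance, a terminal tag can silence a working light-driven pump, possibly by hindering its action or delivery.

Your risk is false deposits, making soluble variants look insoluble. Though monomeric in vitro, mNeonGreen itself forms poorly mobile foci in some neuronal cell bodies, probably aggregates. They persist weakly at single copy, and switching termini may not help. mCherry also aggregates in vivo.

Use monomeric EYFP, which stays diffuse even when overexpressed, and confirm its A206K substitution. Image it unfused alongside your variants, matching promoter, level and age. Verify deposits with a second monomeric GFP derivative and antibody staining before ranking.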